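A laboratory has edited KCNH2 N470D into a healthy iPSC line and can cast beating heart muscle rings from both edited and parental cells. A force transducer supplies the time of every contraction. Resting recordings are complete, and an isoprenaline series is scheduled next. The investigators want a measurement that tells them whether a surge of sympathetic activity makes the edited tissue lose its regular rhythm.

Fuse variant-carrying sympathetic organoids to the rings, culture for six weeks, and analyze the first 30 seconds after adding 30 µM nicotine in 100 nM atropine. Each choice follows from how a beat gets its timing.

During sympathetic activity, timing depends on what neurons release and how muscle responds. KCNH2 variants can alter both, because they can make the neurons hyperexcitable. Isoprenaline replaces local, neuron-dependent release with uniform receptor stimulation, so it probes only the muscle's response. It can make beating more regular where neuronal firing would make it erratic, even with propranolol present.

Mutant neurons must therefore supply the stimulus, and nicotine excites them. The organoids also contain cholinergic neurons, hence the atropine. The response can fade quickly, hence the early window.

From beat times t(i), calculate intervals d(i) = t(i+1) − t(i), then ΔSD = SD(d after nicotine) − SD(d at baseline). Smooth acceleration also raises this value, so inspect the traces for extra beats. Compare all-edited with all-parental tissues, and isolate the neuronal contribution using edited neurons on parental muscle. These comparisons matter because support is limited to very few variants in one genetic background.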